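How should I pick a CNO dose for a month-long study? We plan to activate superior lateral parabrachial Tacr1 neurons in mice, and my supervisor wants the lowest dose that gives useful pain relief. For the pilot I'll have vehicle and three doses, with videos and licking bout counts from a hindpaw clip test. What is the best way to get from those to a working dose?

Most people would plot percent reduction in bouts against dose and take the lowest dose near the plateau. Here that could select a dose that makes mice react more strongly. Activating these neurons does reduce bouts under the clip, but expect around twice the shaking, plus licking that carries on for minutes after you unclip. It's silencing them that nearly removes both behaviors.

Before fitting anything, make two more plots against dose: shaking seconds during the pinch and licking seconds after it. Film a dosed baseline, pinch for 60 seconds (never over 70), then record a fixed stretch beyond vehicle recovery, say five minutes. Keep clip history equal across doses and score blind, noting escapes, freezing and mobility as well.

If either plot rises as bouts fall, your bout curve can't serve as a pain relief curve. That wouldn't prove the mice hurt more, since a change in how they defend themselves is also plausible.

Accept a dose only if licking drops, movement is normal and none of those other responses increases. If no dose qualifies, don't launch the month-long study as a pain relief experiment.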